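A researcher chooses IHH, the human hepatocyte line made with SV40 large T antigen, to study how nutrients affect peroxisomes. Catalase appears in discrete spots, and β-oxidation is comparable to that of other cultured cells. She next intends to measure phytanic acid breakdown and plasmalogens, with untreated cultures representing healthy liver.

1. Will her untreated cultures be normal?

No. IHH lacks PEX7, so proteins with peroxisomal targeting signal 2 (PTS2) remain cytosolic, sharply reducing α-oxidation and plasmalogens while sparing catalase import and β-oxidation.

2. Since the evidence involves one stock, how can she check hers?

She should co-stain thiolase and catalase. Diffuse thiolase beside catalase spots reveals selective PTS2 failure.

3. Which cells should she use?

HepG2 or control skin fibroblasts suit PTS2 import and α-oxidation. For plasmalogens, she should use fibroblasts, trusting HepG2 only after comparison with them because its levels can be very low.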